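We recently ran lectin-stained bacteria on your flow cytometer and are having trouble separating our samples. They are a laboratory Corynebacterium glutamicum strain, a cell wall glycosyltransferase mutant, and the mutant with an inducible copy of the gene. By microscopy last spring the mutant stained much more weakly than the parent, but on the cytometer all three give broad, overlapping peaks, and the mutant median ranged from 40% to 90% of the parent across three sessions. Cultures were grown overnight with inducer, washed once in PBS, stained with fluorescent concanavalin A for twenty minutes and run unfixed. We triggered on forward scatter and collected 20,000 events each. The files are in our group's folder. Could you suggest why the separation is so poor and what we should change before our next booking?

My best guess from your description, without having examined the files, is that you are measuring a variable mixture of cells, clumps and background. C. glutamicum clusters naturally, ConA can agglutinate it, and single cells sit near the forward scatter noise. Uneven staining and culture age are the next suspects.

First, plot ConA against side scatter in your existing files, using log axes. If brightness tracks scatter and a narrow gate improves separation, clumping is probably responsible.

For the next booking:

1. Trigger on side scatter, or on a DNA stain compatible with your ConA label. Run at low flow, gate singlets, and keep settings fixed.
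2. Disperse cells by brief bath sonication before staining, and check them by microscopy just before running.
3. Wash three times to remove competing medium sugars. Stain in HEPES-buffered saline with 1 mM calcium chloride and 0.1 mM manganese chloride, since ConA needs both metals.
4. Match cell numbers at about 10^7 per ml, and titrate ConA from 5 to 50 µg/ml.
5. Harvest induced cultures at the same mid-exponential OD.
6. Bring buffer alone, ConA alone, unstained cells, and parent stained with 200 mM methyl mannoside to show nonspecific binding.

If the mutant now looks bright under the microscope too, restreak from the freezer, as it may have acquired a suppressor. If only microscopy separates them, quantify per-cell fluorescence from images.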